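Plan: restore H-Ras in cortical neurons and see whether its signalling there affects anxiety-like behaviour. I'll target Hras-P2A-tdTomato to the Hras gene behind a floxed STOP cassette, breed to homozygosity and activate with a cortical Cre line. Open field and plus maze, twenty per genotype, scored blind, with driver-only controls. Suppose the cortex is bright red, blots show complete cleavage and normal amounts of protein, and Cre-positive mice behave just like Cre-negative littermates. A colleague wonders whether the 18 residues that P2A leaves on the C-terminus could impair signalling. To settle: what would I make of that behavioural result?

The result depends on whether the restored protein reaches the place where it works. Cre removes the STOP cassette, the Hras promoter drives transcription, and the ribosome skips a peptide bond near the end of P2A. This releases tdTomato with an extra proline and leaves the remaining P2A residues on the C-terminus of H-Ras. Red cortex and a clean blot confirm everything up to this point.

Many proteins tolerate such a tail, but H-Ras must next be processed at that very end. Its last four residues, CVLS, form a CaaX motif, which farnesyltransferase recognises only at the extreme C-terminus. Normally the cysteine is farnesylated, VLS is removed, the new end is methylated, and nearby cysteines are palmitoylated for delivery to the plasma membrane. With 18 residues after the motif, the first step fails. The CaaX protease cannot rescue it by trimming the tail, because it requires a prenylated substrate.

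The protein therefore stays in the cytosol. It can fold, bind nucleotide and give a band of normal intensity in a whole-cell lysate, but it cannot recruit Raf to the membrane. The expected loss of signalling is close to complete, so the colleague's concern is decisive. Driver-only controls would not reveal it.

The behavioural result says essentially nothing about whether cortical H-Ras signalling affects anxiety. Cre-negative homozygotes lack H-Ras and Cre-positive mice make a nonfunctional version, so both are functional nulls and should behave alike under either hypothesis. Membrane fractionation alongside wild-type cortex should confirm that the protein is soluble. The allele should be rebuilt as tdTomato-P2A-Hras or Hras-IRES-tdTomato, leaving CVLS at the end, and membrane localisation and stimulus-evoked H-Ras activation should be verified before the behaviour is repeated.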